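A calcium-free wash is meant to reveal whether an ion channel recovers from inactivation by calcium. Human TRPM2 seems not to, probably because traces left in the wash keep it trapped. A stronger calcium binder allows partial recovery.

Similarly, a shortened DNA-unwinding enzyme can work without added ATP, probably because nucleotide accompanies it through purification. Its need for fuel appears after longer dialysis. Both "zero" conditions apparently contain the thing they were meant to lack.

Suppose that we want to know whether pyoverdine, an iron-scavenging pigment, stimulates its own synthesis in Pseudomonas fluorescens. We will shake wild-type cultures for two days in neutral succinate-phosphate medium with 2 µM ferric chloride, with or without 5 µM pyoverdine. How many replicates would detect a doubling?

Here too the control can obtain the omitted substance, which shrinks any treatment effect. Iron-limited cells secrete pyoverdine, and since the supplement also delivers iron, replication might merely confirm an apparent inhibition. Washing cannot remove a continuing supply, so synthesis must be repressed.

In one P. putida strain, 2 µM ferric chloride induces synthesis, whereas fresh 2 µM ferrous sulfate represses it for two days without a chelator. Your species may differ, so pilot both salts in triplicate, adding pyoverdine before iron. Calculate replication from the ferrous cultures, once their controls prove to grow with almost no pigment.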